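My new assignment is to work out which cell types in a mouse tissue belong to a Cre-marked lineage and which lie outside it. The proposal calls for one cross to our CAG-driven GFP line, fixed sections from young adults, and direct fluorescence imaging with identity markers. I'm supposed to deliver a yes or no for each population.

The "no" entries need more support. In four-week-old P0-Cre olfactory epithelium, receptor neurons look negative by native CAG-CAT-EGFP fluorescence, while some are positive by amplified ROSA26-lacZ staining. That could reflect silencing or dim GFP, but the cause remains open.

I'll therefore add ROSA26-lacZ, detect β-galactosidase by tyramide-amplified immunostaining beside my markers, and sample widely against Cre-negative controls. Since experience varies between labs and my tissue may behave differently, I'll also compare native and amplified GFP on adjacent sections from several mice, adopting amplification if it clearly finds more.

Is the second reporter certain to catch everything? No. It recovers some neurons in that olfactory case, not necessarily all, and here it is a precaution. I'll use germline Cre to see whether nearly all my target cells can show label in young adults. That won't establish later recombination, so if our driver acts late, I'll validate that stage separately and keep both reporters.

I'll start the extra cross now and enter no negatives until I've scored it.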